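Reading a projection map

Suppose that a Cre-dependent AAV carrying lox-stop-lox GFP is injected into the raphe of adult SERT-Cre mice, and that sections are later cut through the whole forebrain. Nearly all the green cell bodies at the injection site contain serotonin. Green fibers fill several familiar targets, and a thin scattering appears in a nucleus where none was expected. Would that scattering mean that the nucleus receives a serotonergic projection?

The usual reasoning is that specific cell bodies imply specific axons, but a mostly correct population does not identify any particular fiber. These vectors can express GFP without Cre. About three weeks after small raphe injections of CAG-driven vectors, roughly 1–10% of green axons in the medial forebrain bundle lack serotonergic staining. Leak into long-range neurons probably contributes, although some may be serotonin axons that stain faintly. That range describes the bundle and sets no upper limit for an individual target.

The scattering therefore shows only that some labeled cells reach the nucleus. To identify the fibers, stain sections of that nucleus for GFP together with the serotonin transporter (SERT) or serotonin. Collect high-resolution confocal stacks, and accept a fiber only when the marker follows it through successive planes. Make sure that neighboring serotonin axons stain at the same depth, and list fibers with GFP alone separately as unconfirmed.

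Treat the familiar targets in the same way, and add the new nucleus to the serotonergic map only if its own green axons pass.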